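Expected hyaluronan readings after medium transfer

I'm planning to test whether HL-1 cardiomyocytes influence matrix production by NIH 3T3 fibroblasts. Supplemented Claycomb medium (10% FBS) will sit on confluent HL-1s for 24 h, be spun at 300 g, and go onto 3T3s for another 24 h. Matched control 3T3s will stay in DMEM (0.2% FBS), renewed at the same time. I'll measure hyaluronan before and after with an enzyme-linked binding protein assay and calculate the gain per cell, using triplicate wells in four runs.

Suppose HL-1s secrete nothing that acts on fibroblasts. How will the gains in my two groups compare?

Your two groups differ fiftyfold in serum before the HL-1s contribute anything. At 0.2% FBS, 3T3s are largely quiescent and make relatively little hyaluronan. Moving them to 10% supplies growth factors and lysophosphatidic acid, which induce hyaluronan synthesis within hours, well inside your 24 h window. Supplemented Claycomb also brings its own growth factors, insulin and norepinephrine.

Could the HL-1s use up that stimulus first? They will consume some, but would need to remove roughly 98% of the serum activity to match your control, even ignoring the supplements. That is implausible in one day, and a 300 g spin leaves soluble factors in place. Dividing by cell number won't remove the effect either. Previously quiescent cells will manage at most about one division, while serum raises synthesis per cell, plausibly severalfold.

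The transferred medium may also already contain hyaluronan from serum and HL-1s. Your before-and-after subtraction handles that, provided the first sample is the actual spun medium and both readings are diluted into the assay's range. It cannot subtract new hyaluronan that the medium causes the fibroblasts to make.

Expect a clearly larger gain per cell in the conditioned Claycomb group, as a rough estimate twofold to severalfold, even though the HL-1s secrete nothing active. To isolate their contribution, use as your control the same batch of supplemented Claycomb, incubated for 24 h in an identically coated, cell-free flask and then spun and transferred alike. Under your supposition, those gains should be similar, or slightly lower with conditioned medium because of depletion. Since 10% serum may push synthesis near its ceiling and hide a real signal, consider using the same low-serum medium for both conditioning and control, if the HL-1s tolerate it.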